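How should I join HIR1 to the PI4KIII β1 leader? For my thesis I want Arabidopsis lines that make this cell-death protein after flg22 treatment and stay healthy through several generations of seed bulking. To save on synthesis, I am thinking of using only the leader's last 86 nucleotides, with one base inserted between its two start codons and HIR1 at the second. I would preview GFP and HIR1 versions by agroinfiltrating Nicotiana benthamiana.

Use the full leader and make three changes together: strengthen the first start's Kozak context, add a 15-nucleotide spacer, and shift the frame. Your short fragment will not switch, and even at full length a one-base insertion leaves visible GFP in resting N. benthamiana leaves.

Meeting the design halfway does not solve this. A frameshift with a better context still leaks, while a frameshift with a 21-nucleotide spacer still glows faintly. Such incomplete junctions driving HIR1 bring fitness costs, lesions included, to stable Arabidopsis. If the leak comes from ribosomes skipping the first start, as seems likeliest, context and spacing would help by catching more of them there.

Here is the build.

1. Synthesize the complete 576-nucleotide leader. None of the native downstream coding region is required.
2. Make the bases immediately preceding the first start a strong context. An adenine-rich stretch with a purine at −3 will do.
3. Add five histidine codons and a single thymine to the three bases already separating the starts, for 19 nucleotides in total.
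4. Fuse GFP or HIR1 at the second start. Make sure that the join creates no new start codon and that the first start's frame meets no stop before the payload.

In your preview, expect no visible GFP at rest and a clear signal after 1 μM flg22. Some resting HIR1 will still be detectable there. If Agrobacterium is stirring up defense, or if the species is responsible, that residue belongs to the preview system. In stable Arabidopsis, the cassette responds to flg22 and chitin and carries HIR1 without lesions, stunting or lighter seed.

Go on to stable lines despite a weak transient band. Blot mock and elicited samples, verify that the protein climbs while its mRNA does not, and bulk seed from the lines that pass.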